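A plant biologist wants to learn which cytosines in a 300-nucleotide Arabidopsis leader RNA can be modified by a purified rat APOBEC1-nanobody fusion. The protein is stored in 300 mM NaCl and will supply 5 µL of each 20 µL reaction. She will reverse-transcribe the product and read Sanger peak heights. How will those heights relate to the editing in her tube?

Each edited molecule reads as T, so the edited fraction is approximately T/(C+T). Noise hides values below 5–10%, and favourable conditions yield only about 25%, so a severalfold slowdown erases the signal. Salt or cooling to 25 °C can do that. Carried-in salt equals stock concentration × added volume / reaction volume, here 300 × 5/20 = 75 mM, enough to blank the trace. She should therefore concentrate the protein, reach about 20 mM final NaCl and incubate for 16 hours at 37 °C. Findings differ between labs, so she should verify the limit with a salt series.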